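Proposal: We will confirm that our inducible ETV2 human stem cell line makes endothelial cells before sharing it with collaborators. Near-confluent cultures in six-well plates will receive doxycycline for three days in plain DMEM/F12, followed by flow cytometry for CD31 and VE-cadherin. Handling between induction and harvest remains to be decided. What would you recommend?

Review: A pass or fail from one culture condition gives me pause, because an unsuitable condition can make a competent factor look feeble. Seeding once and leaving the cells alone can do that to SOX17, and inducing in LaSR basal can do it to ETV2, by mechanisms that remain unclear.

For that to threaten your test, the condition would have to be a poor one for your factor. You have specified ETV2 in plain DMEM/F12, where conversion can exceed 90% without passaging, even near confluence. SOX17's response to sparse replating is no reason to alter that.

Use the simplest handling. Leave the cells in their original wells, refresh the medium and doxycycline as usual, and stain after three days beside an uninduced control. No replating arm or medium panel is needed.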